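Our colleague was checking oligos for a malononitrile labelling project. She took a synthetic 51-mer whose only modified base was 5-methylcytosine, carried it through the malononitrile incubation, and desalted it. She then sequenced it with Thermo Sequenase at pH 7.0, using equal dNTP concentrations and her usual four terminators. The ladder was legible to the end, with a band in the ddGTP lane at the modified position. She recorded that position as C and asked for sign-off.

Her setup and her reading are both appropriate. The nucleotide balance needs attention when this enzyme has to cross the malononitrile adduct of 5-formylcytosine near neutral pH. There it inserts A or G and pauses after A, so one lowers dATP and raises dGTP to improve read-through. On such a template, a ddGTP band can also make the adduct look like C.

This oligo contains 5-methylcytosine, which has no aldehyde for malononitrile to condense with. The incubation therefore leaves no such adduct, and the base pairs with G in the ordinary way. Equal dNTPs are suitable, and termination by ddGTP is exactly what should occur at that position. There is no reason to skew the mix or obtain a special terminator.

She should finish as usual by comparing the read with the ordered sequence and filing the gel with the reaction conditions. Dideoxy sequencing does not distinguish methylated from unmethylated C, so the evidence for the methyl group remains the supplier's documentation. Provided the sequence matches, the check can be signed off.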